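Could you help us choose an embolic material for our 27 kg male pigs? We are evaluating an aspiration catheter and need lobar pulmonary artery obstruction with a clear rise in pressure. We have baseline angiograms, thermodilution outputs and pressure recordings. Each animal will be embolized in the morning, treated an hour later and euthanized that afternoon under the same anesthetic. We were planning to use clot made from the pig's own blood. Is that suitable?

Yes, use autologous clot. It disappoints when obstruction has to persist for weeks, because the pig dissolves it and pressure falls back. That is when repeated sessions with 15 cm silk strands are useful. Your experiment ends the same afternoon, so persistence over weeks does not come into it. You also need material that aspirates like fresh thrombus.

Let venous blood clot in sterile tubing and cut pieces sized for the lobar branches on your angiograms. Keep ventilation and anesthesia steady, and record baseline pulmonary pressure, systemic pressure and cardiac output.

Deliver the pieces gradually through a large venous sheath, letting pressure settle between injections. Stop at your approved obstruction target, or earlier if output or systemic pressure falls, because the right ventricle can fail abruptly.

Repeat the angiogram and measurements immediately before aspiration, and use these as your pretreatment values. Measure again afterward, and include embolized, untreated controls at matching times to account for spontaneous change. At necropsy, open the arteries to assess residual clot and wall injury.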